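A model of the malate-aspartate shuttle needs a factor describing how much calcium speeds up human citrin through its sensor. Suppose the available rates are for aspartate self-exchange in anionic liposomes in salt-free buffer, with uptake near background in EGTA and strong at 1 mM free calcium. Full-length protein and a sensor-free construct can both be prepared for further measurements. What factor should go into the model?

Each measured rate reflects both the carrier's activity and a cation requirement of the assay, whose cause is unknown. As simple bookkeeping, write

v = A × C × S,

where A is the construct's basal activity, C is the fraction of transport the available cations support, and S is any sensor effect, set to 1 without calcium. For one construct,

R = v(calcium)/v(EGTA) = [C(calcium)/C(EGTA)] × S.

Without replacement cations, C(EGTA) can approach zero. R can then be enormous even when S = 1, so the existing rates cannot supply the factor.

Magnesium also meets citrin's requirement. With enough in both buffers, C is 1 in each and R = S. Remeasure with 5 mM EGTA, with and without 1 mM free calcium, matching pH and free magnesium. Begin near 1.5 mM free magnesium, and raise it if R exceeds 1, because the sufficient amount is not established.

An active sensor-free construct must give R near 1. Enter a factor above 1 only if full-length citrin alone retains stimulation. Otherwise, omit the sensor activation term.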